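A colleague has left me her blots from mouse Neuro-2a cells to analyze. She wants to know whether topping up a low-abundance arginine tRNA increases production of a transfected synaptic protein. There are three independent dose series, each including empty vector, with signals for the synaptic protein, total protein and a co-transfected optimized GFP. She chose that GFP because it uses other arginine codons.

I cannot clear GFP on its codons alone. Extra tRNA-Thr(UGU) lifts optimized GFP in HEK293 cells with hardly any matching codons present, and a similar rise here would mask her effect if I divided by it. Whether this arginine tRNA does so is an open question.

For each protein separately, I will take signal over total protein, scale it to the empty-vector value, and average the three series. GFP is an outcome until its own curve proves flat, ideally also in a titration without the synaptic construct.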